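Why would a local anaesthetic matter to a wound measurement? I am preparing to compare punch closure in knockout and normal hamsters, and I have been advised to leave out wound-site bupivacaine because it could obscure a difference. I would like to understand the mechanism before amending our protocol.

The mechanism is unsettled. Reduced cytokine production by inflammatory cells, local toxicity and altered nerve signalling are all candidates, and omission works for each. In mice, the injection slows early closure and can hide a genotype difference, so treat that as possible in hamsters.

Laboratories' results are mixed, so randomise some normal hamsters to drug or saline. An early lag, as in mice, would flag a masking risk. Either way, amend your genotype comparison to use sterile 0.9% saline, general anaesthesia and identical veterinarian-approved analgesia, and analyse baseline-normalised areas over days 0–5 separately.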